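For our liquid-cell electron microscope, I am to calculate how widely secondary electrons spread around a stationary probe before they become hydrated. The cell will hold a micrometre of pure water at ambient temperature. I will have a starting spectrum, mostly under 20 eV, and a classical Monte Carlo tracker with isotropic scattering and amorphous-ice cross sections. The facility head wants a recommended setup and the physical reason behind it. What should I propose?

I should propose liquid-derived elastic mean free paths with the angular distributions that belong to them, keeping our inelastic data. Each path λ becomes a cross section through σ = 1/(nλ), with n = 33.4 molecules per nm³.

My reason is that they fit better across energies. The ice setup spreads slow electrons beyond what radiolysis implies, and scaling it to match leaves both ends of the energy range fitting badly.

I can explain this only partly. Within the simulation, the longer elastic mean free path of ice lengthens the distances. Nobody knows why the ice and liquid data differ. Missing trapping or energy loss might contribute to the overshoot, and the radiolysis distances themselves come from models.

Since findings vary among labs, I'll exchange just the elastic inputs, with assumed anion capture enabled and disabled. My references will be photoinjection distances below 2.5 eV, the 6.9–8.3 nm root-mean-square radiolysis separation at 8.0–14.1 eV, and approximate continuous-slowing-down ranges above several hundred eV. If ice satisfies all three, I'll retain it and report the sensitivity. If it overshoots and liquid improves matters, I'll map the spread with liquid data.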